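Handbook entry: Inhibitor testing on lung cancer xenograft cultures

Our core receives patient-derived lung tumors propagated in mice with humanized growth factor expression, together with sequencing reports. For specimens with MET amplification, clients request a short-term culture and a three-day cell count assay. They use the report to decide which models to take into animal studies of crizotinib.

These counts reflect how much cells multiply after leaving the tissue that supported them. That support can include hepatocyte growth factor (HGF), which MET-amplified cells may still require. If serum, EGF and insulin fail to compensate, treated and untreated wells both idle, and a responsive model gets rejected.

1. Include human HGF at first plating, and keep a smaller culture without it. Start at 250 ng/mL, an unoptimized dose borrowed from mouse mammary work. Evidence is scant and laboratories disagree, so check every specimen this way.

2. Measure MET copies in tumor and early culture, because non-amplified cells may take over.

3. Test vehicle against 500 nM crizotinib in both media, including a non-amplified control. This separates ligand need from drug response.

4. Report three-day doublings, log2(final count/starting count), for each medium. Never score resistance against a stationary control, which cannot reveal growth inhibition.

5. Verify that HGF raises phospho-MET and crizotinib lowers it, to connect the response to the target.

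6. Drop HGF for cultures proven independent of it, since it may weaken their drug response.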